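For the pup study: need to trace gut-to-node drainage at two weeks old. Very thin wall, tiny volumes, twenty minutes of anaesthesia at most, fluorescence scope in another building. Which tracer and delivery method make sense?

I'd use black Chinese calligraphy ink (such as AMI), injected under the serosa with a pulled glass micropipette. In adults it stays local and reaches the node within seconds. It shows under an ordinary dissecting scope, so live pups never need to leave the building. Don't substitute India ink, which can sit without draining. I'm assuming a terminal procedure.

Tiny volumes in pups may behave differently, so first check in one or two that a node darkens within a minute or so. If good blebs don't drain, change the ink. Filtered 1% Evans blue in sterile PBS is the fallback, though its spread can blur which node drains a segment.

Use a bevelled tip of about 30 µm, wider if ink clogs it, ideally on a microinjector. Start with 0.2 to 0.5 µL at one site, since larger volumes can split the wall or force tracer into neighbouring territories. Load and calibrate before induction, then maintain on roughly 1.5 to 2% isoflurane on a warm pad, adjusting to reflexes.

Lay one loop on warm, wet gauze without stretching the mesentery. Enter almost parallel to the surface, inject slowly and wait ten seconds before withdrawing. A Peyer's patch gives you more depth if you can see one, though they're small at this age. Allow five minutes for induction and exposure, three for injection and up to ten for watching, leaving two spare. Film from before injection and record the first node to colour, as later ones may be downstream.

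A good injection leaves a compact bleb followed by a fine dark line in the mesentery. Tracer sliding along inside the bowel means you've entered the lumen, and tracer that rinses away is a surface leak. Count either as a failed injection, and practise on culled pups first. Leave pups with the dam until the last moment, because milk makes the collectors white and easy to find.

If you need histology, add lysine-fixable fluorescent dextran and carry the fixed tissue over later. Choose a green label if using Evans blue, which fluoresces far red. If injection proves unreliable, feed BODIPY FL C16 in about 20 µL of oil and collect tissue two to three hours later for fresh imaging. That avoids surgery, but labels drainage from the whole absorbing intestine, so it won't map individual segments.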